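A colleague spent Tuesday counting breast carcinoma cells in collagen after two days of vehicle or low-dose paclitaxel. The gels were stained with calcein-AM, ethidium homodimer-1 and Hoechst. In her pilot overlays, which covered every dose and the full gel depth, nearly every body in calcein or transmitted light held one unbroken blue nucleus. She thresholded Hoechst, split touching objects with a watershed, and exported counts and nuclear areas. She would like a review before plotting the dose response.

Her analysis is appropriate, and she can make the plot. Nuclear counting becomes misleading when a treatment leaves cell bodies without a detectable DNA signal or breaks nuclei into pieces that are counted separately. Drugs that disturb mitosis are a reason to consider this, and where it happens, cells must be defined from a whole-cell stain.

Her pilot has already answered that question. Across all doses and depths, nearly every body contained a single intact nucleus, including the bodies seen in transmitted light. One Hoechst object therefore represents one cell in these gels, and the measured areas describe essentially the whole population. Rebuilding the pipeline around calcein would add work without changing the conclusion.

She should finish in the ordinary way, looking over a few watershed outlines for merged neighbors and applying the same border rule to every stack. She can then divide counts by imaged volume and use ethidium to separate live cells from dead ones. Cell density and median nuclear area should be plotted against dose, with each gel contributing one value.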